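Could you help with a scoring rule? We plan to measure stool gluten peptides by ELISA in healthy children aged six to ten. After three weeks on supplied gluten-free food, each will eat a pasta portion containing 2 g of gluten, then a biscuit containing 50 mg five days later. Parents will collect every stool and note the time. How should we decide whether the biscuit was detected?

Look at how closely the small exposure follows the large one. Wherever something is shed irregularly over a long period, an old input can produce what looks like a new episode. Late peptides from your pasta could thus be scored as biscuit, and you would overstate how well the test catches small lapses in children.

In adults taking capsules, a 2 g dose can turn stools positive again after several negative days, even a week or more on. Retention in the gut or patchy distribution in stool may be responsible. The concentrations resemble those after 50 mg, so neither an intervening negative nor the size of a reading identifies the source. For children eating ordinary food this is only a suspicion. To check it, add a pasta-only group with the same collection times, which should reveal how many positives arise without any biscuit.

For scoring, time each positive from both foods. Borrow the provisional adult windows of 0.5 to 3 days for 50 mg and 0.5 to at least 8 days for 2 g, and enter anything inside both as "indeterminate, possible carryover". On your schedule that covers the biscuit's whole window, so I would serve the biscuit first and the pasta about four days afterwards.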